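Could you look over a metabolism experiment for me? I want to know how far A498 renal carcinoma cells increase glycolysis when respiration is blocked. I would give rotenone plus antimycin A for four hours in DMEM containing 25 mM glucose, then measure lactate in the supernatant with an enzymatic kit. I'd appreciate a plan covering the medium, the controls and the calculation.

Start every well in fresh medium containing your usual glucose, because it supplies the lactate you want to measure.

Withdrawing glucose is useful for a different readout. Certain renal carcinoma lines show little MitoSOX response to 4–6 hours of these drugs until glucose is left out, although labs report differing outcomes and anyone using that dye should test both media. You are measuring lactate, so withdrawal would simply starve the pathway under study.

1. Seed equal numbers of cells in replicate wells the day before.
2. Rinse and add a fixed volume of your DMEM, using dialyzed serum to reduce background lactate. Include cell-free wells.
3. Add vehicle or the inhibitors. A common starting dose for blocking respiration is 0.5 µM each.
4. After four hours, collect and centrifuge the medium, and count viable cells.
5. Deproteinize as the kit directs and dilute into its standard range.
6. Subtract the cell-free concentration, multiply by volume, and divide by cell number and time.

Report the ratio of treated to vehicle rates, keeping 25 mM glucose throughout.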